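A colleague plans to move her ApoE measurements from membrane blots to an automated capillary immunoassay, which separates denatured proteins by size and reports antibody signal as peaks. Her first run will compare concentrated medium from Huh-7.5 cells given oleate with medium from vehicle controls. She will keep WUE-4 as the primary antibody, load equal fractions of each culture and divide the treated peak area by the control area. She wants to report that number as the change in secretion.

The plan needs a neuraminidase digest before the run. On immunoblots of Huh-7.5 ApoE3, sialic acid on the protein's glycans lowers the WUE-4 signal, even after denaturation. Removing it raises the signal without adding any ApoE. A vehicle control cancels this bias only if both samples carry it equally, and ApoE sialylation can change with treatment. If oleate increased it, a smaller peak could pass for reduced secretion.

The effect is known from membrane blots. It may arise from weaker antibody binding, or from something such as retention on the membrane, so its size in a capillary could differ. She should build the check into her first run.

1. Harvest and concentrate control and oleate media in the same way, and split each into replicate pairs of equal aliquots.
2. Add neuraminidase to one aliquot of every pair, controls included. Give its partner buffer alone, so that the enzyme is the only difference between them.
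3. Incubate all aliquots for one hour at 37°C, then denature them.
4. Confirm that the enzyme has collapsed any slow ApoE forms into a faster one. If the capillary cannot resolve them, look at a portion on an ordinary blot.
5. Run digests and mocks together, and add up the area of all ApoE peaks in each sample.
6. Calculate the oleate-to-vehicle ratio once from the digests and once from the mocks.

If the two ratios differ by more than the scatter among replicates, sialylation is affecting her comparison, and she should use the digested ratio. If they agree, the undigested ratio stands for these media.

Digestion improves detection on blots, though how closely the resulting signal follows true amount is not established. She should report relative ApoE signal, state how the samples were prepared, and order the enzyme before booking the instrument.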